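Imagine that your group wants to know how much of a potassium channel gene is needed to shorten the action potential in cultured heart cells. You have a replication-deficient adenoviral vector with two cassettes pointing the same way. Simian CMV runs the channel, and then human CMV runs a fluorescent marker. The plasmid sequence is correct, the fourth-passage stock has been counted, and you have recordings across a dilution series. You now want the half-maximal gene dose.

Before you fit that curve, ask what belongs on its horizontal axis. You counted particles, but how many contain the channel?

Those promoters are relatives. They match at only about 61% of positions, yet they can recombine as the virus multiplies, removing nearly all copies of the intervening gene in as few as three passages. What remains still grows and still lights up cells. If only a tenth retained the channel, your half-maximal dose would come out ten times too high.

So take DNA from the purified stock you used. Cut it alongside the plasmid and look for a weakened channel fragment and new bands. Next, measure channel copies per backbone copy by PCR, and divide by the same quantity for the plasmid. Multiply your genome doses by the answer, remembering that it gives an upper limit on intact genomes. You cannot borrow somebody else's correction, because the evidence is slight and qualitative.

If the loss is serious, remake the vector with CMV and EF1α and different polyadenylation signals, verify it, and record again. Choose promoters with unrelated origins.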